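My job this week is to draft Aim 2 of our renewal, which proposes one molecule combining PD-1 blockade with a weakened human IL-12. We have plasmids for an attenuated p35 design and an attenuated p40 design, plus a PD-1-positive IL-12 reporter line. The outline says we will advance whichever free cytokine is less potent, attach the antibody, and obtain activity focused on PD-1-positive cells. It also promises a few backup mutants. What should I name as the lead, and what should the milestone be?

First, I must name the p40 design with poor cell binding as the lead. On PD-1-positive reporters, anti-PD-1 makes it far more potent than its untargeted counterpart, whereas the weakened p35 design that still binds cells gains essentially nothing. That is true of human and mouse IL-12 alike, so the outline's potency rule could commit us to a molecule whose antibody fails to restore cytokine activity. I'll write that the antibody probably works by replacing lost attachment.

For the backups, I'll propose flow cytometry against wild type on intact cells bearing both receptor chains, with the targeting antibody left off. Those that bind much less but can still signal go first. Since binding isn't an established predictor for new mutations, it will set our order of work without eliminating anything.

The milestone will be a clear potency gain over the same mutant on a matched irrelevant antibody, with both titrated on our reporters up to doses that signal. Overlapping curves would mean no rescue there. I'm rewriting Aim 2 around the p40 lead and that paired comparison.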